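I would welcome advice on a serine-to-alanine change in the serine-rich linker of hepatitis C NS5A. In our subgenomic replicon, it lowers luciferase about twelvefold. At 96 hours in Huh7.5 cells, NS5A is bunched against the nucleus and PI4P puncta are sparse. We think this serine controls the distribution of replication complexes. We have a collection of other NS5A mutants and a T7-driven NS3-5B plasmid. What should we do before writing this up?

Your priority is to learn what an unrelated, equally weak replicon looks like, because a twelvefold drop in replication could itself change the staining.

1. Stay in the replicon and choose two domain II mutants with roughly twelvefold defects. Other linker mutants are less decisive because they may share your mutant's mechanism.

2. Verify the match at 96 hours. Divide each luciferase reading by its four-hour value, then by the same ratio for wild type. Confirm by immunoblot that NS5A falls similarly.

3. Image wild type, your mutant, its phosphomimetic, both controls and a polymerase-dead background sample together. Stain NS5A with PI4P, and with NS3 or double-stranded RNA.

4. Pick positive cells randomly. Measure every punctum's shortest distance to the nuclear outline, and count puncta separately. Summarize per cell and compare independent electroporations.

5. Judge each readout against the controls. If they stay dispersed while your mutant clusters, low replication alone does not explain the clustering. Any shared change has unproven specificity. Sparse PI4P is your weaker evidence, since counts can fall in controls whose distribution is normal.

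6. Check confluence, because cells with impaired replicons can grow faster. Electroporate SNAP-tagged wild type and CLIP-tagged mutant separately, then seed them on one coverslip. First confirm that these domain III tags leave replication unchanged.

Use the T7 plasmid as a complement, and check either outcome against the replicon. Clustering there would show that it can occur without replication, but some mutants cluster under T7 expression and look normal in replicons. A normal result would mean only no detectable difference in that system. Reports even disagree on whether S225A, which clusters during replication, does so from plasmids.

Since laboratories' results are mixed, check your own systems side by side, each with wild type. Even a specific redistribution will not prove that mislocalization causes the replication defect.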